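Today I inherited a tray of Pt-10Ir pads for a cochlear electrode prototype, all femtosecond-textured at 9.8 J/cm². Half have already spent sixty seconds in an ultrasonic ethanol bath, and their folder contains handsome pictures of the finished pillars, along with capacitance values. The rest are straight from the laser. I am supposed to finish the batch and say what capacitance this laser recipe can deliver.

Those values come from whatever texture survived the bath. Ultrasound strips loose nanoparticles, but it can also tear away chunks as big as 5–10 µm, reducing capacitance and stored charge. Pictures taken only afterward cannot show me what vanished.

I will clean the remaining pads with CO₂ snow, expecting comparable stability and better retained performance. First I will photograph landmarks, then spray at about 30° to the stage and revisit them, settling on the gentlest exposure that removes the dust. I should allow for chips up to 2–4 µm, though that estimate is thinly supported and I need to measure mine.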